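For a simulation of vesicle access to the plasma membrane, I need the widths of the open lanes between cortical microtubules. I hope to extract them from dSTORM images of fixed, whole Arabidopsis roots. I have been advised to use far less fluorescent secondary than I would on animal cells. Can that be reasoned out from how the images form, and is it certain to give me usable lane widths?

It is likely to work, but not certain, since labs' results disagree. Lane edges come from fitted blinks. With N signal photons and b background photons per pixel, background-limited position error scales as √b/N. Excess secondary in these roots raises b without brightening individual blinks, so localization worsens and edges blur. That 1-10 µg/mL can leave no clear filaments rests on bench experience alone. Use 1.0 µg/mL primary, and compare 0.04 and 0.1 µg/mL secondary with your normal dose. Expect dilution to sharpen edges, and measure lanes at the most precise concentration with unbroken filaments.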